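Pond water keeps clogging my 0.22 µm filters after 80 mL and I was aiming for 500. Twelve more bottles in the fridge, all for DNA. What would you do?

I'd split each bottle across two or three 0.22 µm filters, change them as soon as flow slows to a drip, and pool the DNA. Aim for a consistent 150 to 200 mL per sample. Water that clogs at 80 mL often carries plenty of biomass, so you probably don't need 500 for amplicons, metagenomes or reasonably abundant qPCR targets.

Get all twelve filtered today if you can, because the community keeps changing in the fridge. Mix each bottle, pour in 25 to 50 mL at a time so you don't strand water above a blocked membrane, and record the volume that passes. Keep the vacuum moderate, since pulling harder tends to compact the clog. Freeze the filters at −80 °C, or −20 °C for the short term, along with a clean water blank.

If you can spare a couple of hours, extract one of the clogged filters and measure it by Qubit. A few hundred nanograms covers most sequencing and routine qPCR. A poor yield from brown, silty water suggests clay or humic material, for which a soil kit is a good choice. Extract membranes in separate bead tubes, as crowding reduces lysis.

If you need the full 500 mL for a rare target, put a 3 to 5 µm prefilter ahead of the 0.22, replacing it as necessary. Extract both and pool them, because the prefilter holds algae and bacteria attached to particles. Alternatively, spin at about 10,000 × g for 15 to 20 minutes, filter the supernatant, and extract both pellet and membrane. That is often the easiest route with heavy silt. If you're after fish or amphibian DNA, just use 0.45 to 1.2 µm filters, since losing small bacteria won't matter.

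Whichever you choose, treat all twelve alike and note which earlier samples were handled differently. For the next trip, 90 mm PES membranes offer roughly four times the area of 47 mm discs, if you can borrow a holder.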